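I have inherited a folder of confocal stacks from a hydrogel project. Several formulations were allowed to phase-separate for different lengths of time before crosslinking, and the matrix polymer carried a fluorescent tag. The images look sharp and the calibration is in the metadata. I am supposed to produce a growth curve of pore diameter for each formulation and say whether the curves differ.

Normally I would threshold the dark phase and run a distance transform, but that measures to any bright object, including matrix droplets stranded inside coarsened pores. One near the centre could cost me half the diameter. If only one formulation has them, I could report a difference that isn't there. Retraining the classifier would achieve nothing, since they really are matrix.

So I'll scroll through everything first, latest times especially. After depth correction and segmentation, I'll set the original mask aside for phase fractions. If droplets are present, I'll label the matrix in 3D to protect struts, examine edge components myself, and turn fully surrounded islands into pore in a copy, noting their volume fraction. Every sample gets volume-weighted mean local thickness from both versions.

I have only geometry to vouch for this, so I want manual wall-to-wall widths too, including clean stacks to learn the offset. Those widths, labelled as manual, will stand in wherever droplets cling to walls. Should pores exceed the imaging depth, I'll use in-plane widths everywhere. Then I can see which differences survive.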